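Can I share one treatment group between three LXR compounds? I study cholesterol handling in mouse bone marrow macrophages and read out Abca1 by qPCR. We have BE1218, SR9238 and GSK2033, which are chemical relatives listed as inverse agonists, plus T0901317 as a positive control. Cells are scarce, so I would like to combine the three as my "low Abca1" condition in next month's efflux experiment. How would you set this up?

**Best answer:** Don't combine them yet, because neither label nor scaffold fixes direction. BE1218 can partially activate the ABCA1 reporter in astrocytoma cells, where the other two suppress it. That evidence is thin, and macrophages may differ.

Run concentration-response curves in your macrophages and medium. Using linear expression values, calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Only compounds that are negative beyond replicate error at your working concentration belong in the low group. Recruitment of the coactivator SRC1 to LXRβ can corroborate an inducer, but let the cells decide.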